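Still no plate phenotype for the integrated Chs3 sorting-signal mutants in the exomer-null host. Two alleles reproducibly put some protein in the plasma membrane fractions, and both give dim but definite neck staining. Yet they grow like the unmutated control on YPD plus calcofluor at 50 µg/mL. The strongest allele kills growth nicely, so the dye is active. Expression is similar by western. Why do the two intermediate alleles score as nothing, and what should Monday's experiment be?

Your two intermediate alleles probably restore too little chitin to be inhibited on YPD at 50 µg/mL. Growth on calcofluor has a fairly sharp threshold, so partial export can look like none. Fractionation and staining already agree that some Chs3 gets out, and the strong allele only shows that this dose detects a large rescue.

On Monday, I'd try the same dose on buffered synthetic complete medium. Cells seem to make more chitin there, which may carry your alleles over the threshold. This may vary with background, so run a YPD dose series alongside:

1. Prepare 6.7 g yeast nitrogen base, complete supplements, 20 g glucose and 20 g agar in 900 mL. Sterilize, cool and add 100 mL of sterile 0.7 M potassium phosphate, pH 7.0, or the dye will precipitate. Pour at 0 and 50 µg/mL. Also pour one batch of YPD, buffered to pH 6 with 50 mM MES, at 0, 50, 75, 100, 150 and 200 µg/mL. Add fresh dye at about 55°C and check for precipitate at the top doses.

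2. Include both intermediates, the strong allele and unmutated Chs3 in the exomer-null host, plus wild type and chs3Δ. Use two independent integrants per allele if you have them, and start cultures on Sunday.

3. Adjust log-phase cultures to OD600 0.1 and spot fivefold dilutions. Heavy spots and late scoring hide partial sensitivity, so photograph at 24, 36 and 48 hours at 30°C (also 72 for synthetic plates), looking at colony size in the dilute spots.

4. Stain the same cultures and measure neck fluorescence at identical exposures, giving you an independent ranking.

You want the lowest dose that inhibits the intermediates while the unmutated host and chs3Δ still grow. If those controls suffer too, you have reached general wall stress and should back off. A difference that appears on YPD at 50 with the lighter inoculum would mean that cell density was masking it.

If no window opens, try the series with about 15 mM glucosamine, which boosts Chs3-dependent chitin synthesis, keeping all the controls because the background may rise too. The less likely explanation is that the mutations also reduce enzyme activity, which a western would miss. Test that by putting the alleles in a host with intact exomer as the only CHS3 copy, where weak staining or resistance would suggest impaired function.

Should plates still fail to separate them, quantified neck staining and a chemical chitin assay, alongside your fractionation, are a sound way to report partial bypass.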